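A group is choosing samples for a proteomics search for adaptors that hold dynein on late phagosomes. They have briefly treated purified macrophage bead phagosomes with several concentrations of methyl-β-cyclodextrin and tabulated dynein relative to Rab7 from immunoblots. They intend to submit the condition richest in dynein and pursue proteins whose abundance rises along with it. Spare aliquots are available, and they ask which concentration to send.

**1. Can the table identify the sample richest in dynein?**

It cannot. Each value, relative to control, is dynein retention over Rab7 retention. Cholesterol extraction tends to leave dynein in place while removing about half the Rab7 and flotillin, so a value near two may mean no increase. Every other fully retained protein would also appear to rise against Rab7, creating false candidates.

**2. How should they choose?**

They should match the aliquots to a bead standard curve by optical density at 600 nm, reblot within the linear range, and read dynein and Rab7 independently. Filipin will verify extraction. This check is essential because results are inconsistent across labs. If dynein stays level, they should submit equal bead numbers of control and a Rab7-depleting dose, then seek proteins that remain. Rab7-independent attachment through the light intermediate chain is possible but unproven.

**3. Could motility rank the samples instead?**

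No, because transport can collapse while dynein remains bound and loses its clustering. Mean dynein immunofluorescence around individual phagosomes is the appropriate second measure of amount.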